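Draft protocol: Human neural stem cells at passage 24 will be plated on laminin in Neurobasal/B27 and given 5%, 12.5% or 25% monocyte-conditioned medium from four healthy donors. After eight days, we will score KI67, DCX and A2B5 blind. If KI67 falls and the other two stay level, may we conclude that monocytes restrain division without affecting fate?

Comments: That conclusion rests on an absent response under a single set of culture conditions. A cell's surroundings and history can silence one response while sparing another, so a readout that moves cannot vouch for one that doesn't. Here, falling KI67 would make the assay look sound while a real push towards differentiation went unrecorded.

Neurobasal/B27 can hide the DCX and A2B5 increases even as proliferation drops, and passages 20–30 can remove the A2B5 response. The reason is unknown, and the evidence comes from one line. Before interpreting level markers:

1. Thaw cells below passage 10.
2. Repeat in KnockOut DMEM/F-12 with 2% B27, beside Neurobasal/B27, using the same conditioned batches.
3. Match each dose with identically incubated cell-free medium, and include a known differentiation inducer.
4. Accept a null only if it persists across media in which the inducer works.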